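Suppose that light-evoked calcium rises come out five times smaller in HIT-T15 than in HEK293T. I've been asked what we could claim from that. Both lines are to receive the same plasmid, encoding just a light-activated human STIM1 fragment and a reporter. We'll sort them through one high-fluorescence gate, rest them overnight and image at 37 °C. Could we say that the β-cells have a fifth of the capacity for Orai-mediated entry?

The shared gate looks fair, but it equalizes only one member of an interacting pair. When each host sets the amount of the other, an identical dose can be suitable in one and excessive in the next. A single dose then can't reveal what either host is capable of.

We'd be matching STIM1 fragment while leaving Orai to the cells, and throwing away the dim β-cells that may respond best. The fivefold gap would probably exaggerate any real difference in capacity.

Calling it capacity assumes that responses climb to a plateau. In HIT-T15 they tend instead to drop at high actuator expression, while HEK293T cells respond almost without exception. Providing the matching channel largely frees the β-cell response from expression level, which points to partner balance without proving a mechanism.

I'll ask for the gate to be opened to all positive cells. For each line, I'll plot the normalized response near 100 seconds, and resting calcium, against reporter signal. Actuator plus human Orai1 on one transcript will serve as a control that should rescue bright β-cells. Any claim about native channels must come from the full actuator-only curves.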